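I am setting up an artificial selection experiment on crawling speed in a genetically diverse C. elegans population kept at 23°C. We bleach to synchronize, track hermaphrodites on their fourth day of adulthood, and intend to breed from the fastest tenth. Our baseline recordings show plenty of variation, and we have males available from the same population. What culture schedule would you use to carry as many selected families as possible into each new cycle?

I would combine young males with a one-day FUdR pulse at the start of adulthood. Your fastest animals will have few self-sperm left, so they must mate. Keeping them drug-free throughout seems safest, but it can cost offspring, because transient exposure can improve later fertility in mated hermaphrodites.

Grow the eggs on ordinary seeded NGM. At 48 hours after bleaching, move everyone to 25 µM FUdR, since you cannot yet know whom you will select. At 72 hours, wash them onto seeded plates without drug. This withdrawal is essential, as continued exposure stops eggs hatching. Track at 144 hours, avoid azide, and put the chosen hermaphrodites with Day 1 males.

The benefit has little replication and may vary among your genotypes. Run a pilot with and without the pulse, each with and without males, recording viable offspring per mother and the fraction that breed. Divide the number of families you need by that fraction to decide how many mothers to collect. Check also whether treatment shifts crawling speed, and pulse your unselected control lines identically.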